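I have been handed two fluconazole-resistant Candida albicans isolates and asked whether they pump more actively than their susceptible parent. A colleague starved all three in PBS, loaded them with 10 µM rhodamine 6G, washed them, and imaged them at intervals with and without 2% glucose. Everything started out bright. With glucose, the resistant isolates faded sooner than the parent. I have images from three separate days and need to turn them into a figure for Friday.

Before measuring anything, I should ask whether loading in buffer was a fair test. It would not be for a coumarin-tagged azole. That kind of probe can leave even susceptible cells dark in PBS, with or without glucose, probably because visible accumulation needs growth. I would have to load it in YPAD and limit the exposure, since an active azole may damage membranes and increase its own entry.

But the dye here is rhodamine 6G, and starvation followed by glucose is the procedure designed for it. Starved cells fill with dye, and glucose then powers the pumps. The bright starting images show that all three strains loaded, so I can use the data as they are.

I will subtract mean background from mean cell intensity in each image, divide by the starting value, and average across the three days. Plotting the glucose-free samples alongside will show how much is lost to bleaching and leakage. Faster glucose-dependent fading in the isolates then supports greater efflux, and that is how I will report it.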